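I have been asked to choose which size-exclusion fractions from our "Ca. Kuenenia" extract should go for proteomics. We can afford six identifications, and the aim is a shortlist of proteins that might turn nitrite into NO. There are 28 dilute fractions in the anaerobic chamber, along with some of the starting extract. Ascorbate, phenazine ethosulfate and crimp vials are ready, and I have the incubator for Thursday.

My shortlist depends on detecting weak activity. I'll seal 0.3 mL reactions in 20 mL vials and follow nitrite loss against enzyme-free blanks for two to four hours, anoxic, dark and unshaken at 30 °C. The large headspace helps, probably by removing inhibitory NO. Shaking sounds helpful too, but it has been seen to lower activity, so I could overlook a real candidate. NO should escape such shallow liquid within minutes anyway. The evidence is thin, but I'll shake only if shaken replicates beat standing ones after each is corrected with its own blank.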